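Predictors treat whatever they were built on as normal, and read unfamiliar cases in those terms. Today's reading had a good example. Software taught to trace vessels in chick membranes and eye photographs can turn one thick vessel in a fluorescent skin image into a network, possibly because its width and texture are new. Branch counts soar while total length looks fine. The way to find out is to count some of the new images by hand.

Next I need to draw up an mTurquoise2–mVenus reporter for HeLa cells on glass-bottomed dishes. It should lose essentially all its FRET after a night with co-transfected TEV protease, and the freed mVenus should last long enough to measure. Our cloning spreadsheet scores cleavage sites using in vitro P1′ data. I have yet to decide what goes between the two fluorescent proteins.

That spreadsheet is also a predictor being taken away from its training material. Purified digests are its chick membranes, and a site wedged beside a fluorescent barrel is its thick vessel. It will score my site as if it were freely available. I could pick methionine to protect mVenus, get a respectable score, and build a reporter that hardly responds.

The tracing problem tells me to check, but the fix has to come from knowledge of TEV. In cells, a site directly before a folded domain can be more than half uncut the next day, probably because the enzyme struggles to reach it. Methionine at P1′ can make cleavage barely detectable. I'll therefore keep glycine and follow it with a charged spacer of roughly ten residues, which should give near-complete cutting and spare the acceptor. My equivalent of hand counting will be a protease titration, looking for FRET near zero at a modest dose and a calibrated donor-to-acceptor ratio near one.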